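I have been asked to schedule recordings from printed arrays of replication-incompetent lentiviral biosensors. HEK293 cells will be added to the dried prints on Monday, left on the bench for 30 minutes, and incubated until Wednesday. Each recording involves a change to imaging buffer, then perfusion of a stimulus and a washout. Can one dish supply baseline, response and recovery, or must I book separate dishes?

That is a lot of liquid crossing a patterned surface, and flow can rearrange anything poorly anchored. At seeding, rinses before or after cell attachment can mix constructs between islands, perhaps by moving loose vector or barely attached cells. If that happened during my recordings, traces would be assigned to the wrong sensors.

But my first exchange comes two days later. Monday's cells go onto unrinsed prints, rest at room temperature, and enter the incubator in their original medium. By Wednesday the arrays are established, and established arrays tolerate medium exchange and perfusion. I'll book one continuous recording per dish, washout included.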